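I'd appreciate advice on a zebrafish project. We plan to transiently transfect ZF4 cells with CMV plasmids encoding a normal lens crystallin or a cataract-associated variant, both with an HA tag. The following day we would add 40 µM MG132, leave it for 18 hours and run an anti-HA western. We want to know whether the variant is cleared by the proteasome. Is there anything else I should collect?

Yes, collect RNA for every sample that goes on the gel. Your comparison assumes that treated cells keep making crystallin at the same rate, and a CMV promoter doesn't ensure that. Chicken LMH cells stably expressing serum amyloid A from it lose transgene mRNA and much of the protein after 24 hours at 50 µM. It remains unsettled whether that carries over to fish cells, crystallins or transient transfection, so I would begin this way.

1. Transfect one batch per construct and split it among the treatments, so that transfection efficiency is matched. Provide protein and RNA wells for both MG132 and DMSO.

2. Treat the RNA thoroughly with DNase and run RT-qPCR for the tagged crystallin. Include reactions without reverse transcriptase, because leftover plasmid can pass for message. This is the measurement that decides whether your western is interpretable.

3. Compare each treated sample with its own DMSO control. Use equal RNA input and look at the unnormalised reference Cts as well, since two transcripts falling together give a reassuring ratio.

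4. Count live cells, and probe the lysates for polyubiquitin as well as HA.

5. If crystallin mRNA or survival is down, move first to 1–10 µM for 2–8 hours. Epoxomicin, which is more selective, is another candidate. Neither is a proven remedy, so repeat steps 2 to 4 for each.

6. If you have healthy cells, more polyubiquitin and unchanged message, take a stronger variant band as support for proteasomal clearance.

If the message falls along with the protein, the fainter band can't tell you whether the proteasome degrades the variant. In that event, label the cells briefly with radioactive methionine, start a short chase with or without inhibitor, and immunoprecipitate the crystallin at several times. Base your answer on how quickly the labelled protein disappears.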